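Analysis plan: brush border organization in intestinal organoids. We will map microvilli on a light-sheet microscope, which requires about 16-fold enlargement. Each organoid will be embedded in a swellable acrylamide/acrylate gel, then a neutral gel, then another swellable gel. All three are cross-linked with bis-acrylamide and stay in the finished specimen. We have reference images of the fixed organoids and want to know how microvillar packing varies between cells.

Before casting into any existing gel, we will quench it in 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water, gently agitated for 2.5 hours at 37 °C. This applies to both the first gel and the neutral gel. Two 30-minute water washes, at 37 °C and then room temperature, will remove initiator that could set the next solution early.

Direct casting risks joining the networks, because some bis-acrylamide reacts at one end only and leaves a vinyl group available to later polymerizations. The resulting ties should restrict swelling or make it uneven, which could masquerade as variable packing. These groups cannot be washed out, but radicals consume them.

The size of the benefit is uncertain, so we will also process organoids from the same batch without quenching. For both groups, we will register final images to the references and report scale, residual distortion and continuity of fine structures. Landmark distances at each stage will separate the expansion retained at the last casting from subsequent swelling. Their product will convert image distances to biological distances.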